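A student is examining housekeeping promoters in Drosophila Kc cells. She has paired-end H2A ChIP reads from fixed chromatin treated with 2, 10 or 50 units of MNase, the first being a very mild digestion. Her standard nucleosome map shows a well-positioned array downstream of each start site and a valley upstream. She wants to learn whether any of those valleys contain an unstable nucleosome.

Question 1. Why is it insufficient to seek a full-length peak that is present at 2 units and lost at 50?

Answer. A fragile nucleosome is cleaved internally even at 2 units, so it may never give a full-length peak. Admitting all lengths also fails, because its short products are scarce beside the DNA of intact nucleosomes.

Question 2. Which track should she build?

Answer. She should use only fragments below 140 bp from the 2-unit sample. The count at each position is divided by that sample's total number of short fragments and multiplied by one million. She should build corresponding tracks for 10 and 50 units, each with its own short-fragment total.

Question 3. What would support a fragile particle, and what would remain unknown?

Answer. A short-fragment peak should stand inside the valley at 2 units and diminish with dose, while short fragments at 50 units follow the ordinary array. The H2A pulldown links the peak to histones, but she cannot infer absolute occupancy or tell an unwrapped nucleosome from a hexasome.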